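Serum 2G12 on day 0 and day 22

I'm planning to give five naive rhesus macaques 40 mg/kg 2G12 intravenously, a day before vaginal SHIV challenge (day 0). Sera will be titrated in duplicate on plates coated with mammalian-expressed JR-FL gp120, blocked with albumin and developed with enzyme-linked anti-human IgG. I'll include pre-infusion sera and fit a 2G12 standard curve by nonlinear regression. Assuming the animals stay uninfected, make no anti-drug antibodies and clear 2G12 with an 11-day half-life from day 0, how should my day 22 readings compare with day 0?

Twenty-two days is two 11-day half-lives, so the concentration should fall to a quarter. The ELISA will reproduce that ratio if it recognises 2G12 equally well on both days and detects little else.

The capture antigen is the first consideration. 2G12 binds a cluster of high-mannose glycans, which mammalian-expressed JR-FL gp120 carries, so the coating is suitable. Any constant difference in recognition between standard and serum antibody would shift both concentrations by the same factor and cancel in the ratio. Distortion would require a substantial change in binding activity during circulation, which is unlikely for a stable IgG over three weeks.

The anti-human conjugate will probably also recognise macaque IgG, but that matters only if macaque antibody stays on the plate. Naive animals that remain uninfected should have essentially no anti-gp120 antibody, and the pre-infusion sera will reveal background binding. To raise the ratio from 0.25 to 0.30, uncorrected background would have to equal about 7% of the day 0 concentration, or tens of μg/mL, which is implausible here. Masking by viral antigen or anti-drug antibodies is excluded by the assumptions.

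Day 22 concentrations should therefore be about 25% of day 0 values in each animal. As a rough illustration, 600 μg/mL would fall to 150 μg/mL. The titration curves should be parallel, with day 22 serum reaching the same signal at a fourfold lower dilution. The ratio applies to concentrations interpolated from the standard curve, since raw absorbances near saturation will differ much less.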